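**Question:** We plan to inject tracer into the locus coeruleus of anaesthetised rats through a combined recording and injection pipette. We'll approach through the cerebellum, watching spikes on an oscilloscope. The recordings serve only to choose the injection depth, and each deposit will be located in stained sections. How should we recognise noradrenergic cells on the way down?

**Best answer:** Recognising things by their classic appearance tends to miss the unconventional ones. In the pontine A7 group, for example, putative noradrenergic spikes can lack a notch and overlap others in width, so a census is better served by dividing onset-to-trough time by first-phase duration and considering cells above about 1.7.

Those omissions distort a result when the accepted cells must represent the population. Yours only mark a place. You may well pass some atypical noradrenergic cells, but the typical ones beside them locate the same nucleus.

Use the usual signs: broad, often notched spikes, slow firing, and a burst followed by a pause after a paw pinch. Inject where such cells cluster.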